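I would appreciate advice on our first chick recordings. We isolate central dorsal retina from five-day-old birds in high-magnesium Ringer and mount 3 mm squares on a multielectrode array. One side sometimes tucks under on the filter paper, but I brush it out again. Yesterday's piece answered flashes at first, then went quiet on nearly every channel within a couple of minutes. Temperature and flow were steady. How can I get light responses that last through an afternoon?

Most people would first add more magnesium or bubble the solution harder, but that leaves the likeliest trigger in place. Your rapid, widespread loss suggests spreading depression, a depolarisation that sweeps across bird retina from a small injury. Corners tend to start it even in high magnesium, and brushing out a tuck does not undo any damage.

Next time, note which side tucks under and leave all of it behind. From the remainder, cut a round or oval piece 2–3 mm wide, going smaller whenever that is needed to exclude the fold. Remove every angle before lifting it, and draw its orientation instead of marking the tissue. Move it on a spoon, then pare away wherever your forceps held it, leaving a continuous curve. Give it about 30 minutes to attach, and record in normal-magnesium Ringer at 37 °C.

This advice comes from bench experience without a controlled test of shape. Confirm it by repeating flashes and watching under infrared for a milky band. If one appears, its starting point shows you what to fix.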